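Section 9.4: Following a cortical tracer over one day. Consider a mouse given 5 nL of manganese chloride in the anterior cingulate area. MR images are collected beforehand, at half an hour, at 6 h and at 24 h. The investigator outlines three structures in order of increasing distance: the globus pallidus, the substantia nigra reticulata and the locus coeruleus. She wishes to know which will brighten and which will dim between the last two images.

Begin by dividing path length by transport speed, about 5 mm/h. Even an 8 mm route takes less than two hours, so the farthest structure has no reason to peak last on account of travel. What matters by 6 h is whether supply still exceeds clearance.

Next, identify each structure's supplier. The locus coeruleus draws directly on the injection site, which is almost exhausted by 24 h, and should dim. The pallidus and nigra lie downstream of the heavily loaded striatum and should brighten, possibly through synaptic transfer.

To test this, align and normalize the images and measure mean intensity S in bilateral regions about 0.3 mm wide. Express enhancement as 100 × (S(t)/S(30 min) − 1). With several mice, compare the two times in a mixed model with animal as a random effect. Verify that the source faded, and exclude spillover from the fourth ventricle.

This rule is a heuristic with modest support. The striatum itself receives direct input yet can keep expanding its enhanced volume, so timing cannot count synapses.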